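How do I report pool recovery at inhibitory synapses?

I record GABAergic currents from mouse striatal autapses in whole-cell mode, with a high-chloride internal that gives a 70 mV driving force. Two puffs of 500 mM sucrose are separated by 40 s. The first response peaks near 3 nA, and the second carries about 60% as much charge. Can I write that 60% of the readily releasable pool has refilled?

Not from that ratio alone. Sucrose can raise access resistance, so more voltage is lost across the pipette during the second response and less current flows. A doubling is plausible, though the evidence is thin and you should measure your own. If uncompensated resistance went from 8 to 16 MΩ, your peak would fall by about a quarter even with perfect refilling. Charge usually suffers less.

Add a 5 mV hyperpolarizing step about 100 ms before each puff, divide 5 mV by the peak capacitive current, and report both resistances. Checks at the beginning and end of a recording can miss a reversible rise. Use compensation where it is stable.

To gauge the bias, replace each current magnitude I with I/(1 − IR/V), where R is that puff's uncompensated resistance and V is 70 mV. Then subtract the plateau and integrate again.

Call your 60% "relative recovery of sucrose-evoked charge at 40 s", and compare it between groups with similar currents and resistance changes. A true refilling fraction would also require complete depletion, no lingering desensitization and no chloride shift.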